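Dear student,

A tool meant for a whole population often leaves some members untouched, and we then underrate them. Fly researchers use the repressor GAL80 to exclude chosen neurons from a manipulation. Some escape despite lying within its promoter's reported pattern, probably through making too little repressor, and may produce an effect that gets credited to other cells.

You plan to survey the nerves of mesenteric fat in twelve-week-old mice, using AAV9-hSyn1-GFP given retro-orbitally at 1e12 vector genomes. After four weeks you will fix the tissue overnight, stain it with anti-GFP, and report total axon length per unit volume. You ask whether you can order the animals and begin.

You too are trusting a promoter's description for its reach, which leaves exceptions invisible. Your hSyn1 corresponds to the GAL80 promoter, and unlabelled axons to the escaping neurons. You would report too little nerve. Fly workers can try another gene copy, but I can't promise that more vector would help you.

In inguinal fat, systemic AAV9-hSyn1 can miss tyrosine hydroxylase (TH)-positive and CGRP-positive axons although synapsin is widespread, and anti-GFP fails to reveal them. This is unexplained and reports conflict, so for your depot it is a suspicion to test. Order a pilot group first. Compare hSyn1 with EF1α, which labels both inguinal classes with less non-neuronal background than CAG. Keep your dose and interval, counterstain for TH and CGRP, and choose the vector by coverage of each class first and background second.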